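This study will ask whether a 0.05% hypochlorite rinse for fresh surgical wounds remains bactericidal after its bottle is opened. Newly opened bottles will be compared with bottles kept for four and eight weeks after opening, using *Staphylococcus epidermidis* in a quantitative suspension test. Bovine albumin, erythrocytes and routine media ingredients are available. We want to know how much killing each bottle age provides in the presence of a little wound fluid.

A quick run under the standard clean load could make bottles of every age look more active than they would be in exudate. For hypochlorite labelled <0.08%, that load overstates killing by some 3–5 log10 relative to equally diluted acute exudate. The dirty load of albumin and erythrocytes understates it, even though its protein content resembles exudate's. Peptone with low albumin comes much closer. That match is known for two dilute chlorine rinses against *S. aureus* and *P. aeruginosa*, so we are extending it to a different product and species and will include a check.

1. Prepare sterile broth from 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, at pH 7.2. Rely on the weighed amounts, since a BCA protein assay greatly underreads peptone.
2. Suspend the bacteria in this broth. For the check, prepare an equal inoculum in standard diluent.
3. Mix one volume of each suspension with one volume of 3 g/L bovine serum albumin, leaving out erythrocytes. Hold for two minutes at room temperature.
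4. Add eight volumes of rinse from the bottle under test. The broth tubes now contain 2 g/L peptone and 0.3 g/L albumin.
5. Neutralize samples at 1, 5 and 15 minutes, plate them and count survivors.
6. Subtract log10 survivors from log10 starting count, allowing for dilution, and tabulate by bottle age, contact time and suspending medium.

Clearly less killing in broth than in diluent will be reported as showing that the result depends on the load. That comparison cannot identify which load matches wounds.

Because this is a chlorine rinse below 0.08% meant for acute wounds, the comparison between bottle ages will be decided on the broth-plus-albumin reductions.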